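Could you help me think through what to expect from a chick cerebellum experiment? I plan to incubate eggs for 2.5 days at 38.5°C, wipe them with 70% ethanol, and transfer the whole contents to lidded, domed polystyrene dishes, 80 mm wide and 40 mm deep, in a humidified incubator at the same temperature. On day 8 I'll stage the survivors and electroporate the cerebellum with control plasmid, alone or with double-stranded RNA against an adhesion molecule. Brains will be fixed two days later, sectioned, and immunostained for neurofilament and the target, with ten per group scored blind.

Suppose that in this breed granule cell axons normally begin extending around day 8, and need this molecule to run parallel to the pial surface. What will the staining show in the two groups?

The first thing I would consider is whether the cerebellum keeps its normal schedule without a shell. Dish-grown embryos have poorer survival and lack shell calcium, but the resulting growth and skeletal deficits matter mainly later in incubation, when calcium demand climbs. Through days 8 to 10, healthy survivors should be close to normal. A delay would have to approach two days to leave you without axons to score, and your day 8 staging would reveal that. Both groups also share the same culture conditions, so a slight lag would not create a difference between them.

Your timing suits the question. The RNA arrives as axons begin extending, so it can suppress the adhesion molecule before much has accumulated in newly differentiating cells. Two days allows both knockdown and substantial growth. Electroporation reaches only some cells, so the effect will be patchy.

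In controls, expect target staining on young granule cells and their axons in the inner external granule layer and developing molecular layer, with neurofilament-positive fibres running in an orderly band parallel to the pia. In the RNA group, expect weaker target staining in the electroporated region, with fewer parallel fibres and more that wander or turn, some towards the pial surface. Neighbouring untransfected regions should look largely normal, and blind scoring should show clearly more misdirected axons after knockdown than with plasmid alone.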